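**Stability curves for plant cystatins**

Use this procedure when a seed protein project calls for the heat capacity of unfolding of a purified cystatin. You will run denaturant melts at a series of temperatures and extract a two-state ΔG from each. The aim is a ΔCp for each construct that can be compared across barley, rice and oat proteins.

Most people would fit all the ΔG values straight to the Gibbs-Helmholtz equation. In wild-type E. coli RNase H1, doing so lowers ΔCp, because apparent ΔG from guanidinium melts plateaus below 15°C. This is not established for cystatins, so check first.

1. Use the very construct you will report. The RNase H1 plateau depends on a single cysteine despite reductant, so a cysteine-free substitute can mislead.
2. Run replicates at 5°C and 10°C, so that a consistent offset can be told from scatter.
3. Fit five or more warmer temperatures in the same buffer, and calculate the prediction interval. Withholding the cold values stops them from bending the curve toward themselves.
4. Compare the cold values with that interval. This reveals a deviation but not its origin. Distorted warm points or a wide interval can mask one, so tighten a loose fit with more melts.
5. Keep cold values that follow the curve, because they help determine curvature.
6. If they lie consistently outside, fit the warmer range. Record ΔCp with and without them, so that readers see the consequence.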